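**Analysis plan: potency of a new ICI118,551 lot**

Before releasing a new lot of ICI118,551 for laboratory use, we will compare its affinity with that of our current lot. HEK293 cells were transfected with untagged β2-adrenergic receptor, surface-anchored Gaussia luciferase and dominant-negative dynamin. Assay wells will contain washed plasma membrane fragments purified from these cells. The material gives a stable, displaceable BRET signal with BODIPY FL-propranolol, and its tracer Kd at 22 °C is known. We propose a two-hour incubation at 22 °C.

A long room-temperature incubation is a concern for this receptor and competitor in living cells. There, low ICI118,551 concentrations raise BRET despite dominant-negative dynamin, possibly by bringing more receptor to the surface, and incubation on ice is the remedy. Our wells contain washed membrane fragments, which have no working trafficking pathway and cannot mount that kind of cellular response. Chilling would slow equilibration and require a new Kd, so we will proceed at 22 °C as proposed.

1. We will dispense equal amounts of one membrane batch into HEPES-buffered saline, keeping the suspension well mixed.
2. Wells will receive 300 nM tracer and a dilution series of either lot, spanning both plateaus. Both lots will share each plate, with solvent matched throughout. Controls will contain no tracer, tracer alone, or tracer with saturating competitor.
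3. Covered plates will stand in the dark for two hours at 22 °C.
4. We will add native coelenterazine to 5 µM and measure directly, taking the ratio of light at 530 nm to light at 480 nm.
5. The mean ratio without tracer will be subtracted from every well. Corrected values will be scaled so that tracer alone equals 100%.
6. We will plot all points, fit a one-site competition curve for each lot and review the residuals as usual. The lower plateau should agree with the saturating-competitor control.
7. Each IC50 will be converted using Ki = IC50/(1 + [tracer]/Kd), with the Kd already measured in this material at 22 °C.
8. A duplicate plate incubated for longer will confirm that the IC50 has stopped changing.
9. We will repeat the assay on three days with fresh dilutions and report both Ki values, the assay temperature, and the Ki ratio with a confidence interval calculated on the log scale.

The new lot will be accepted if that interval lies within our chosen limits of 0.5 to 2.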